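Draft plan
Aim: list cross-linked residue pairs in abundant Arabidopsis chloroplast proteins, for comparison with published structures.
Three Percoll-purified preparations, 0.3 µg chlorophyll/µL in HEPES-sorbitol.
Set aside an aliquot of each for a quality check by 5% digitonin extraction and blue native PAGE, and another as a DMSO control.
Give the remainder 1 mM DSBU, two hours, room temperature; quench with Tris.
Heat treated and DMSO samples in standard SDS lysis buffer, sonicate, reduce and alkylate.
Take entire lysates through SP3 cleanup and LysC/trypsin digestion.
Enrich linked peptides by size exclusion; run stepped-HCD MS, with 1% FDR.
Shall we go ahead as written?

The treated and DMSO samples share a preparation, solvent and workup, but cross-linking also makes proteins harder to extract. If the mass spectrometer saw only a mild detergent supernatant, linked membrane complexes could be lost in the pellet. Here, though, digitonin touches only a quality-control aliquot removed before DSBU is added. The analytical material is heated in SDS, sonicated and carried whole into SP3, so I see no step that selectively discards it.

Linked proteins also digest differently, since modified lysines resist cleavage. Trypsin can still cut at arginines and unmodified lysines, and the larger linked peptides are what size exclusion enriches. Unequal recovery would matter for a quantitative comparison, but the goal is a list of identified pairs, which need not be exhaustive.

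I wonder next whether the reagent reaches enough protein. HEPES and sorbitol bring no competing primary amines, Tris arrives only at the quench, and DSBU can cross membranes. That chlorophyll concentration implies a few milligrams of protein per millilitre, for which 1 mM is a reasonable dose. Coverage will favour abundant proteins with accessible lysines, and abundant proteins are the stated target. Stepped HCD suits the cleavable linker, producing both its signature fragments and the backbone ions needed for identification at the stated error threshold.

The other comparison is with the structures, which represent selected conformations, whereas these proteins spend two hours at room temperature in crowded organelles. Some chloroplasts may rupture and some complexes may rearrange, so an occasional overlong link is a risk. However, the reactive ester is being consumed and hydrolysed throughout, which weights labelling towards the earlier part of the incubation, and envelope leakage would not generally refold Rubisco or a photosystem core. The native gel shows whether complexes began assembled, and three preparations show which pairs recur. Any residual mitochondrial or cytosolic proteins are distinguishable by sequence.

None of these differences undermines a list of residue pairs for mapping onto known structures. I would go ahead as written.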